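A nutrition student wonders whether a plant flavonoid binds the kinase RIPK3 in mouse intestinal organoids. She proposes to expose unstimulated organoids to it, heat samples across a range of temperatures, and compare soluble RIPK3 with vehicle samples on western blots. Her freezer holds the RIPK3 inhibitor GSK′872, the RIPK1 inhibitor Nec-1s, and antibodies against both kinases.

1. Would identical curves rule out binding?

No. In unstimulated mouse dermal fibroblasts and human U937 cells, GSK′872 fails to move RIPK3's curve detectably, even though it binds the purified kinase domain. That result may or may not extend to organoids, but if it does, she could overlook a true binder.

2. How can she assess her own material?

She should treat triplicates for an hour with vehicle, Nec-1s or 20 µM GSK′872, heat for three minutes, and blot both kinases. Starting ranges are 44–52 °C for RIPK1 and 49–57 °C for RIPK3, widened to capture complete curves. A reproducible RIPK3 shift makes the assay usable. A shift in RIPK1 alone makes RIPK3 negatives uninformative, and no shift in either means the assay needs repair.

3. What should follow any flavonoid negative?

She should melt purified mouse RIPK3 kinase domain with SYPRO Orange dye, comparing vehicle, 30 µM GSK′872 and a flavonoid titration, then measure kinase activity. If GSK′872 alters both readouts and the flavonoid alters neither, she should set that domain aside as an unlikely target.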